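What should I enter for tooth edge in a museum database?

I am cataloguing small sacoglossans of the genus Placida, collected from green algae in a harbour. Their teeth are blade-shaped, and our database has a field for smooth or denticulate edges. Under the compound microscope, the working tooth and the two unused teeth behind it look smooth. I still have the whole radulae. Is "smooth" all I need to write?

Enter "unconfirmed" for now. Light microscopy can miss fine denticles, and in the related Elysia, old teeth can bear them while the working tooth has none. Evidence for such mixing is thin, so check several of your own adults. Run scanning electron close-ups along both limbs, including the whole descending one. Log every fully formed tooth by position as smooth, denticulate or unscorable, tilting to verify smooth edges. Write "smooth" only if denticles appear nowhere. If you find both states, enter both, and note that the edge alone cannot diagnose that species.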